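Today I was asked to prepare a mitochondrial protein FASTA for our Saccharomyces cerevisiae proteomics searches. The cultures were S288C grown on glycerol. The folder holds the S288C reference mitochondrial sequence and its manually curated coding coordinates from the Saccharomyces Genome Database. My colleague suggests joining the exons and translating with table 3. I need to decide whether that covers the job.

My first question is where the gene boundaries came from, since a wrong start would put a wrong N-terminal peptide into the search. That becomes a risk when MFANNOT chooses boundaries under table 3. It can take an in-frame AUA in the AT-rich flank as the initiator and lengthen the protein without creating a stop. With an unannotated assembly, I would therefore get coordinates under table 4 before translating under table 3.

These coordinates, however, are the curated reference set for the very strain we grew. No program is being asked to choose a start. Translating a fixed interval cannot move its boundaries, so there is nothing to gain from annotating again.

My colleague's plan is right. I will extract the exons on the annotated strand, join them in order and translate with table 3, which gives threonine at CUN, methionine at AUA and tryptophan at UGA. To catch slips in my script, I will check that the products match the reference proteins. Then I will add them to the search database.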